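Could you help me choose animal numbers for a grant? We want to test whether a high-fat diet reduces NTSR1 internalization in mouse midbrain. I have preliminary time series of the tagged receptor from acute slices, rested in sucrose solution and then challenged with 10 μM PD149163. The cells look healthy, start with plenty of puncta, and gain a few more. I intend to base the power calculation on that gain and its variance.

Collect a new pilot first, because that gain may understate the response. Slicing probably releases neurotensin, driving receptors inward before your first image. If diet alters that release, it could also masquerade as a change in agonist response, and more mice would not fix that.

Add the reversible antagonist SR48692 at 1 μM during recovery (30 minutes at 33 °C) and room-temperature holding. Withdraw it only when each slice enters drug-free ACSF at 31–34 °C on the microscope. Record a baseline, give 10 μM PD149163, and image at 15-minute intervals for an hour. That dose works despite carryover. Include untreated and continuously blocked slices, whose counts should not rise.

Subtract each slice's starting count from its final count, and average within each mouse. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² mice per diet, using the between-mouse SD and the smallest difference that matters.

How much pretreatment helps has not been quantified, so prepare a few slices your old way alongside.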